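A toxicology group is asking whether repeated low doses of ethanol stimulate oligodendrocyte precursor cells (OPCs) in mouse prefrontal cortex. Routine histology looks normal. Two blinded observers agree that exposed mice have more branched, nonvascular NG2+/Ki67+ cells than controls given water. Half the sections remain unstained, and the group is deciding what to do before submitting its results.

Stain the remaining sections for Iba1 together with NG2 and Ki67, and exclude Iba1+ cells before calling anything an OPC.

**Question 1. Why are normal histology, branching and observer agreement insufficient?**

Microglia can divide, label for NG2 and stay ramified without a visible lesion. Both observers would accept the same wrong cells. If ethanol raises the microglial share, the apparent OPC response will be exaggerated.

**Question 2. How should the comparison be recalculated?**

Inspect labeling around each Ki67+ nucleus in confocal planes about 0.5 µm apart. For each group, find c, the proportion of nonvascular NG2+/Ki67+ cells that are Iba1+. Multiply the original fold change by (1 − c_ethanol)/(1 − c_water). On extra sections, confirm that almost all nonvascular NG2+/Iba1− cells express PDGFRα.

**Question 3. Could the group borrow a value for c?**

No. The concern comes from rat irradiation, and there is no established value to transfer to ethanol exposure. Without their own measurement, they should describe proliferating NG2+ cells that may include both OPCs and microglia.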